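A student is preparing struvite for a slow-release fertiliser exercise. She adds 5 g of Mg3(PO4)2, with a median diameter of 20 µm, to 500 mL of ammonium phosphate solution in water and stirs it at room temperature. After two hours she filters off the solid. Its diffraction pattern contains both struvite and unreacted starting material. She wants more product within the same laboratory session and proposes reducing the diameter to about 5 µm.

**1. When can smaller Mg3(PO4)2 particles give less struvite?**

This happens in pastes made with water-free glycerol, which set only as water enters from outside. Fine particles probably restrict that entry through narrow pores and an early hardened skin. Dittmarite, which needs one crystal water, can then largely replace struvite, which needs six, with no gain in overall conversion.

**2. Should that concern change her proposal?**

It should not, because her grains are stirred in half a litre of aqueous solution. There is no packed body for water to penetrate and no glycerol to displace. The ordinary reasoning holds: smaller grains expose more surface and should react faster, so milling is a sensible next step.

**3. How should she carry it out and judge the outcome?**

She should mill part of the same batch and confirm its size by laser diffraction. She should then run both powders with identical solution, starting pH, stirring and duration. After drying the solids at room temperature, since heat can decompose struvite, she can quantify product and remaining powder by Rietveld refinement.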